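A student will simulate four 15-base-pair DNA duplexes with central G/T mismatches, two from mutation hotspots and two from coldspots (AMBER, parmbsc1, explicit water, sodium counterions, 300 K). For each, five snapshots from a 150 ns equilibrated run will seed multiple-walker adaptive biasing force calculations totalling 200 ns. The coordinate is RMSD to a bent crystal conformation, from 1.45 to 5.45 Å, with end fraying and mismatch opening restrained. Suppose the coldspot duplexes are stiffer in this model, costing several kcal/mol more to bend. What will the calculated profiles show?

Each profile reports the free energy of approaching the bent reference, so low RMSD means bent and high RMSD means relaxed. The comparison depends on whether anything besides bendability differs between duplexes.

Incomplete sampling is one candidate. Slow backbone transitions and sodium rearrangements depend on sequence, so their errors need not cancel. However, these are short duplexes, the walkers start from several equilibrated snapshots, and the troublesome slow motions of fraying and mismatch opening are restrained. Residual errors of roughly 0.5 to 1 kcal/mol are plausible. Erasing the stated difference would require errors several times larger, aligned with the hotspot and coldspot grouping. That is unlikely, and comparing early and late profiles would provide a check.

The coordinate is another candidate. RMSD includes deformations other than bending, and the number of accessible conformations shrinks sharply near the reference, adding an entropic cost. With the same reference, equivalent atom selections and identical restraints, this geometric contribution should largely cancel. Sequence-dependent differences in relaxed shape will not cancel, but they are part of the real cost of reaching that bent structure.

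The profiles should therefore show a broad minimum towards the high-RMSD end and a rise towards 1.45 Å, with the two coldspot curves climbing more steeply. With each minimum set to zero, the coldspots should lie several kcal/mol above the hotspots in the bent region. Smaller differences within either pair may be unresolved, and the values will describe bending with the mismatch held closed in this force field.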